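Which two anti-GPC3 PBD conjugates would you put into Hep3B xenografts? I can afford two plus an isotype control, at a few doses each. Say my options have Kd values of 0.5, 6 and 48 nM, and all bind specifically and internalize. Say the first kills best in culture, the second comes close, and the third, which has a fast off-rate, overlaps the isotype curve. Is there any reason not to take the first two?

Your 48 nM conjugate still internalizes despite its fast off-rate. Against GPC3, a PBD conjugate like that can give the longest low-dose tumor control, with its selectivity in culture quite likely drowned out by nonspecific killing.

Match drug loading and dose equimolarly at about 2.5 and 0.8 mg/kg, going lower if they tie, as high doses make candidates look alike. Allow six to seven weeks for regrowth, and judge where your best killer only partly holds tumors. Take the 0.5 and 48 nM conjugates, plus isotype.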